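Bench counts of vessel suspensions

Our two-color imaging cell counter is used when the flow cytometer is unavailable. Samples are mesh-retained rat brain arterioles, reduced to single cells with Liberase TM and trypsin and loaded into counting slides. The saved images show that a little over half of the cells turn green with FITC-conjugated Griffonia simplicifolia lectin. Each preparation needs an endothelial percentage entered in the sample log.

Most people would log the green fraction as endothelium, following mouse brain practice. In this rat preparation, however, the lectin stains smooth muscle and misses CD31-positive endothelium, so that entry would count the wrong cells and could be double the true value or more.

1. Co-stain an aliquot with lectin-FITC and anti-CD31-PE, and overlay the channels. Support for this pattern is thin and labs disagree, so verify that the colors fall on different cells. If many cells carry both, lectin alone cannot assign identity.
2. Log endothelium as 100 × CD31-positive cells ÷ all single cells, excluding dead cells from both counts because they stain nonspecifically.
3. On another slide, add anti-CD11b-PE as well, to exclude myeloid cells. Log the green, PE-negative percentage as presumptive vascular smooth muscle.
4. Confirm identity by quantitative RT-PCR on isolated green cells. Relative to whole cortex and PE-positive cells, expect Acta2 and Myh11 enrichment and depletion of other lineage markers.
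5. Repeat the overlay after changing lectin, enzymes or disease model, because binding may change too.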